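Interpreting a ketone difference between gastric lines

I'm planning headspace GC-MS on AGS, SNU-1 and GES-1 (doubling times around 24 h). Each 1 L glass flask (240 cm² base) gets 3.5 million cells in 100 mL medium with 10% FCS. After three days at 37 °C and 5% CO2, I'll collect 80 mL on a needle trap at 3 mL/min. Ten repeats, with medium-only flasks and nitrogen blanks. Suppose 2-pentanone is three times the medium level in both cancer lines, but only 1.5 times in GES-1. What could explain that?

Subtracting the medium background sets the size of the effect. The cancer lines add two medium-equivalents of 2-pentanone and GES-1 adds half of one, so net production differs about fourfold.

Cell death could alter the volatiles, but these conditions are mild. The medium is about 4 mm deep, with roughly 900 mL of gas above it. Three doublings give roughly 28 million cells at most, or 0.28 million per mL, so nutrient exhaustion is unlikely and the adherent lines would only be around confluence. Sampling removes under a tenth of the headspace over 27 minutes without touching the cells. Death would have to be extensive and concentrated in both cancer lines, one adherent and one growing in suspension, and nothing here suggests that.

Unequal cell numbers could also contribute, for instance if GES-1 attached slowly to glass. Explaining the whole difference, however, would require about fourfold fewer cells averaged over the incubation. With equal seeding and similar doubling times, GES-1 would have had to barely grow, which would be obvious at harvest. An endpoint viable count would correct for any smaller difference.

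The likeliest explanation is greater net metabolic production of 2-pentanone by AGS and SNU-1. One plausible route is incomplete fatty acid beta-oxidation, in which 3-oxohexanoate is released and decarboxylated. Another is oxidation of 2-pentanol by alcohol dehydrogenases. Feeding uniformly carbon-13-labelled fatty acid or labelled 2-pentanol would distinguish them. The result supports a metabolic difference among these lines, although one immortalised comparator cannot establish a general cancer marker.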